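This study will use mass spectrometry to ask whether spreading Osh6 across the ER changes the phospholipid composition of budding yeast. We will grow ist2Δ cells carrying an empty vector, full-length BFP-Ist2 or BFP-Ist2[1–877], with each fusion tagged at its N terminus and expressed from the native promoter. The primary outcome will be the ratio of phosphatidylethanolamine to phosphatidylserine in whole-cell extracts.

Extracts cannot distinguish relocation from loss of working protein, and this truncation can mislocalize and appear aggregated. Because findings vary by laboratory, we will first image several transformants alongside full-length Ist2, with an ER marker. A CAAX-anchored version, which restores normal localization, will be a control. Clumped, faint or misplaced signal will prompt an untested redesign, starting with a new tag or cut point, followed by repeat imaging. We will attribute lipid changes to relocation only for an intact construct that fills the ER evenly and recruits Osh6 there.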